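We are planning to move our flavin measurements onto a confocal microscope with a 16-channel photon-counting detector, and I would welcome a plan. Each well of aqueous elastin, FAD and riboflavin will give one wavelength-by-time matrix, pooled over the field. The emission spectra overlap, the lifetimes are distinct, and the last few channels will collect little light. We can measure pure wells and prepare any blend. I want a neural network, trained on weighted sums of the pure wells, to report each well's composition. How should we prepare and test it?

Most people would divide each matrix by its maximum, preserving the spectrum, and test on spare sums. That can give near-perfect scores while a minor component almost disappears from real mixtures. The failure is known for elastin-rich solutions on one spectrometer, so treat it as a risk on your microscope. The intensity pattern across wavelengths probably misleads the network.

Correct the background, divide each pure measurement by its concentration, and sum in fraction steps of 0.1 across replicate combinations. Only then remove your dim channels and bring each remaining decay to a height of 1. Apply the same treatment to sample wells, and collect plenty of photons, because this scaling amplifies noise at low counts.

Train four networks, covering both normalizations with and without dim channels. Score them on three to five known blends, including one with a minor component and one with a different dominant component. Confirm the best in a freshly prepared well. Keep whole-matrix scaling if it recovers your working range, and otherwise use per-channel scaling without the dim channels.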